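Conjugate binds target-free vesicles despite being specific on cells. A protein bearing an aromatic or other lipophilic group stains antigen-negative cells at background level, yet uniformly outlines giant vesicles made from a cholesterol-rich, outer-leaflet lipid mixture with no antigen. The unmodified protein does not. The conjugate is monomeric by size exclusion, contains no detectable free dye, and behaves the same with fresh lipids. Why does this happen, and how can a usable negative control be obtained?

The likeliest explanation is that the attached group inserts into the bare bilayer and acts as a weak lipid anchor. Cholesterol can favour this despite tighter packing, probably because its small headgroup exposes hydrophobic sites. Cells are probably shielded by their glycocalyx. They are also usually stained with serum or albumin and then washed, and their autofluorescence hides faint binding.

Keep your lipid mixture and add about 3 mol% DSPE-PEG2000 as a substitute coat. The amount needed may vary with conjugate and lipids, so titrate 0 to 5 mol% in antigen-free vesicles at your working protein concentration. Measure rim over background on at least 20 vesicles each, and choose the lowest level that matches the unmodified protein. Check that antigen-bearing vesicles still stain.

The usable negative control is the same PEGylated composition without antigen. Mark it with a separate lipid dye and mix it with the positives in one well. Confirm specificity with an epitope mutant, a nonbinding protein carrying the same group at the same loading, or a hundredfold excess of unmodified protein. Competition can fail if the unmodified protein cannot reach an epitope close to a cholesterol-rich membrane, so include antigen in PEGylated POPC as a positive control.

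If the rim persists, add 0.1 to 1% fatty-acid-free BSA to compete for the lipophilic group, keeping osmolarity matched, and titrate the conjugate from about 1 to 100 nM with and without antigen. Specific binding should saturate while partitioning rises roughly linearly, so the best window is usually near or below the Kd. A rim that fades quickly on dilution supports weak insertion. Conversely, imaging unwashed negative cells without albumin shows whether the protocol explains the difference.

Also consider charge, since modifying lysines changes it. This matters most in sugar solutions with little salt, so compare with isosmotic buffer containing 150 mM NaCl. You can test the lipid contribution against plain POPC and a cholesterol series, without PEG.

If background remains large, lower the labelling ratio or use a more hydrophilic group. If the group is essential, subtract the antigen-free signal and report it as real membrane affinity, remembering that it may strengthen antigen binding through avidity and overstate off-target binding to cells.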